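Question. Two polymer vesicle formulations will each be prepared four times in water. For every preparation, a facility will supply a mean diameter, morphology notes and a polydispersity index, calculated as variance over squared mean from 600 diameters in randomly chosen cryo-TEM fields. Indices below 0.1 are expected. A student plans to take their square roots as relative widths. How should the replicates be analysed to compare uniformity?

Model answer. A single index is standing in for a distribution, so its origin matters. Such a number can mislead when it is inferred from a collective signal that favours some particles. That is probably why a light-scattering index below 0.1 can hide a broad vesicle population, and why its square root is an unreliable width.

These indices, however, come from individual diameters, each counted once. There is no intensity weighting, and the square root is the coefficient of variation by definition.

The student should proceed. Take the root for each preparation, treat preparations as the independent units, four per formulation, and report the difference in mean relative width with its confidence interval.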